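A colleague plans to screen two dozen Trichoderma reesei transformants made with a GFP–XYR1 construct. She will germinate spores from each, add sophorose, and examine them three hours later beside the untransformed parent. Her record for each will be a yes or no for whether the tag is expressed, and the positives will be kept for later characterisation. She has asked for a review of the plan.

The plan is sound. A matching blot, checked by denaturing lysis, is needed when fluorescence stands for the amount or persistence of intact XYR1, because non-denaturing extracts of induced germlings increasingly contain GFP-sized fragments. Her record, however, says only whether the tag is expressed. GFP that has been cut from the fusion had to be made first, so it answers that question as well as intact fusion does. The parent provides the autofluorescence baseline. She should screen by microscopy alone and keep the transformants that are clearly brighter than it.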